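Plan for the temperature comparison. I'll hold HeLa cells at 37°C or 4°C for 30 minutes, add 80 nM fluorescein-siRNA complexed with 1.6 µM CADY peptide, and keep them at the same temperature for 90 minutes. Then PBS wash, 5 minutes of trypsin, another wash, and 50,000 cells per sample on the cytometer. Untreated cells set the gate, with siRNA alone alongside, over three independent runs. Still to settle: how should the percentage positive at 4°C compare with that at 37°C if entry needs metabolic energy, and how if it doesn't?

Endocytosis needs ATP and active membrane remodelling, and it virtually stops at 4°C. Pre-chilling establishes that block before the complexes arrive. Direct passage across the membrane can continue in the cold, though a stiffer bilayer may slow it. Trypsin and washing strip off most surface-bound complexes, so the remaining fluorescence should mainly be internal.

Could CADY plus chilling simply make the cells leaky? To mimic energy-independent entry, damage would have to affect a large share of the cells counted. That is unlikely with only 1.6 µM peptide, much of it associated with siRNA, and HeLa cells tolerate two hours of cold well. Badly damaged cells also tend to wash off or fall outside the usual scatter gate, and the siRNA-alone sample would reveal leakiness from chilling itself. A few damaged survivors would not turn a collapse in uptake into a preserved signal.

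If entry needs metabolic energy, the percentage positive at 4°C should fall far below that at 37°C, towards the siRNA-alone background. If it doesn't, the percentage should stay close to the 37°C value and well above background, perhaps with a modest drop from reduced membrane fluidity. As a rough illustration, 80% positive at 37°C might become under 10% in the first case and stay around 60–80% in the second.

I'll compare the two temperatures within each run and record median fluorescence from the same files to show how much each cell takes up.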